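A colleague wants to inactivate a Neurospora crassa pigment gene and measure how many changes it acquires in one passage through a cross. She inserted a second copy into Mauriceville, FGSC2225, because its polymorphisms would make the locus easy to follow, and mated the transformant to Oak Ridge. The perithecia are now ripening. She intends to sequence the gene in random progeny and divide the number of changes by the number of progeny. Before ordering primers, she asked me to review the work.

Changes in a duplicated gene arise through repeat-induced point mutation (RIP), which acts in each parental nucleus before the two fuse. What matters is therefore the competence of the strain carrying the duplication. Mauriceville is a natural mutant of rid, a gene central to RIP, and its genome stays largely untouched even with a proficient mate. Her duplication will probably receive little or no RIP, and a low count would say little about the gene's susceptibility.

I recommend the following, with the first step mattering most.

1. Rebuild the duplication in a proven proficient background such as Oak Ridge. Alternatively, cross it into one, select progeny carrying both the duplication and functional rid, and cross again. Check rid in both parents, and run a pilot cross for any strain of unknown activity.

2. Sequence the parents and all four meiotic products per ascus. Count each 2:2 mutation once, assign its parent by flanking polymorphisms, and list 3:1 events separately.

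3. Sort sites into duplicates (over 65% identity across at least 100 bp), their 400 bp flanks, and the remainder. Divide each count by the fraction of simulated mutations recovered in that class.

4. Divide each parent's corrected count by the number of asci, reporting the engineered locus for its carrier alone. Average genome-wide rates only if both parents are proficient, since including a deficient one roughly halves the figure.

5. Use each parent's native repeats as a control. Active RIP puts about nine in ten mutations in duplicates, mostly as clustered C-to-T or G-to-A changes. Abundant RIP on Oak Ridge chromosomes does not vouch for the partner.

6. Count coding changes directly, both in the target and elsewhere.

The evidence for Mauriceville's deficiency is limited and concerns native repeats, and the defect may be partial. She can test it on her construct by comparing the ripening cross with the rebuilt one.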